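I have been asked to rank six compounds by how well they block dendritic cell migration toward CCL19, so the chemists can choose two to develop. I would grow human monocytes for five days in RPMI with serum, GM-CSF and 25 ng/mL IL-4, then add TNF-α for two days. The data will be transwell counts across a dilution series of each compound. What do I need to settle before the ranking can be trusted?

Every inhibition curve depends on how far the vehicle control rises above background, so I need cells that migrate well. Simply adding TNF-α to the existing cultures would leave IL-4 present during maturation. That costs half to two-thirds of surface CCR7 and up to nearly half of CCL19-specific migration, leaving me a narrower range in which to separate the compounds.

I will therefore collect the cells on day five and wash them thoroughly in RPMI. A partial medium change could leave enough to matter, since even 1 ng/mL IL-4 lowers CCR7. They then get 48 hours in fresh RPMI with 10% fetal calf serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, without IL-4. I will stain each batch for CCR7 as well as CD83, which can look respectable on poorly matured cells.

Migration will run for five hours across 8 µm pores toward 500 ng/mL CCL19. Each dose gets its own medium-only wells, whose counts I will subtract. I will fit the curves and choose the two compounds from those corrected counts, using only cells matured without IL-4.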